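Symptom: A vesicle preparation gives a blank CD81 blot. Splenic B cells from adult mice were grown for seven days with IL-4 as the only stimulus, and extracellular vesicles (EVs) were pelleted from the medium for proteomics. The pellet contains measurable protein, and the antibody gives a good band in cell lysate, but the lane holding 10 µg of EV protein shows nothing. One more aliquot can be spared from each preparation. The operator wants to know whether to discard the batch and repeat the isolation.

Keep the batch and blot for CD9. The tetraspanins detectable in mouse B-cell EVs depend on the stimulus. After a week in IL-4 alone, CD9 is reliably detected, whereas CD81 and CD63 are not. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4. A band in lysate shows that the cells make CD81, but does not predict a band in their EVs. Switching to CD63 could waste your last aliquot.

1. Confirm that the medium was cleared at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, and that EVs were pelleted at 118,000 × g for 70 minutes.
2. Put cell-free medium through the same spins, since serum can supply CD9.
3. Try an antibody against mouse CD9 on a pilot preparation from each experimental group. If you will have less than 10 µg per lane, find the minimum detectable load now.
4. Run about 10 µg of EV protein in non-reducing SDS buffer beside the medium control and cell lysate. Check loading with Ponceau stain after transfer.
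5. Cut the membrane near 50 kDa. Probe the bottom for CD9, at about 22–27 kDa, and the top for the debris marker calnexin, at about 90 kDa.
6. Accept the preparation if CD9 is clearly above the medium control and calnexin is undetectable in the EVs but visible in the lysate. The blank CD81 lane does not count against it.
7. If CD9 is also missing, test a known CD9-positive sample before rejecting anything.

This marker pattern rests on limited, qualitative evidence, so CD81 may still be present at low levels. Passing these routine checks does not guarantee good downstream data. If you change the mouse age, stimulus, culture length or species, compare all three tetraspanins in a pilot first.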